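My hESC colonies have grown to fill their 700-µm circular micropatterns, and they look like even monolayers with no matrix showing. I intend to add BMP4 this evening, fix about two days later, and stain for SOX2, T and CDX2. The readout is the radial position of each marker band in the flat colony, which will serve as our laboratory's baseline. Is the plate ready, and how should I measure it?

Yes, add BMP4 this evening. Full islands are a problem when you want central protrusions under SB431542 and CHIR99021, because they tend to form domes despite correct markers. You are running a flat BMP4 assay, which normally starts from confluent colonies, so there is no reason to reseed. Fix and stain as planned, and image every colony with the same settings. Segment the nuclei, bin them by distance from the colony center, and average each marker's background-corrected intensity within each bin. Read the band positions from those profiles.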